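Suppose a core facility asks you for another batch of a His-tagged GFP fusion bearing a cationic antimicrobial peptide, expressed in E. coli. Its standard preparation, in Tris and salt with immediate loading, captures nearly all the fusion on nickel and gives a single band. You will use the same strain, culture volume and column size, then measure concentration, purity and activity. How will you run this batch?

**1. When does this class of protein need extra treatment before the column?**

Cationic fusions can bind nickel poorly despite being soluble, so that target is lost in the flow-through and wash and the eluate is impure. The default remedy is to mix unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature.

**2. Which detail settles the matter here?**

This construct is already captured almost completely and elutes pure under the very conditions you will use. There is no binding problem to correct. Sarkosyl would add a night's wait, a detergent to remove and a question about retained activity, with little to gain.

**3. What should you do?**

Lyse in the facility's usual buffer with EDTA-free protease inhibitors, keep the sample cold, and clarify it. Load promptly onto adequately charged resin, wash, and elute with imidazole. Exchange the buffer, then record concentration, gel purity and activity as planned. Prepare this batch by the standard detergent-free procedure.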